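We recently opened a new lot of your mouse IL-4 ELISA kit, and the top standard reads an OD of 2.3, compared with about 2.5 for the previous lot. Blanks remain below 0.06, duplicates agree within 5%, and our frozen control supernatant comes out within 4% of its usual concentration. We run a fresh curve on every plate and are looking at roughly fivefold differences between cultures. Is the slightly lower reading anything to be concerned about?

No, a top standard of 2.3 rather than 2.5 is ordinary variation between lots, and small differences in development time or room temperature can produce the same shift. Your fresh curve on each plate accounts for it. The low blanks, tight duplicates and control within 4% show that the assay is performing well, so your fivefold differences are unaffected.

Carry on with the new lot as usual, noting the changeover in your records and keeping the frozen control on each plate.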